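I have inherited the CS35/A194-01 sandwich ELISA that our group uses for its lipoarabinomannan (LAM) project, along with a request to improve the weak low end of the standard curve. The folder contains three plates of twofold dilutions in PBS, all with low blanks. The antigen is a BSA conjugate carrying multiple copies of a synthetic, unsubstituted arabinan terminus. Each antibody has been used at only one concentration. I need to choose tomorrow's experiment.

With culture-derived LAM, I would try mild base first, because succinate and other esters probably hide many of the termini these antibodies recognize. My antigen, however, is synthetic and unsubstituted, so its termini have no esters to remove. Base would uncover nothing and might damage the carrier protein. Ordinary optimization is the right choice. I will run a checkerboard of capture and detection concentrations, including a blank and a low standard for each combination. Then I will take the best signal-to-background ratio and confirm it with a full curve.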